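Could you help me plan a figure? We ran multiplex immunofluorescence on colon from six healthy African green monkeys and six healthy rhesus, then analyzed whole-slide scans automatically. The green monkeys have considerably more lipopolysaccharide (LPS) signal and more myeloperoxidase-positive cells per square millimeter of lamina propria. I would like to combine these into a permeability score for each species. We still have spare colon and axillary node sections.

Drop the combined score. Whatever the instrument, these signals reflect retention and resident cells as well as leakage. Healthy green monkeys can stain like some chronically SIV-infected rhesus while having unbroken epithelium and almost no LPS in peripheral nodes.

Plot your values as two separate baselines, against which to judge later disease in each species. Then add claudin-3 to your panel and measure the percentage of epithelial length that is damaged. Scan the axillary nodes for LPS too. If the lining is continuous and the nodes are clean, describe the brighter colons as showing local containment.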